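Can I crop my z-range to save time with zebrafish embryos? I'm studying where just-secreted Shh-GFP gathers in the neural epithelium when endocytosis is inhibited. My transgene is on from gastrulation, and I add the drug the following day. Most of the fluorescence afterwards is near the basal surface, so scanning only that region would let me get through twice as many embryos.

Keep the full range, because that signal may be yesterday's protein. In blocked fly wing discs, continuously expressed Hedgehog piles up basally, whereas Hedgehog switched on with the block makes apically biased puncta without the pileup.

Use an inducible transgene and start expression when you add the drug. Scan from lumen to basal surface in 0.5 µm steps, including uninduced embryos, drug-free embryos and your current line. Choose planes only after viewing the freshly induced pattern in cross-section. The fly bias is qualitative and fish may differ, so this comparison is essential.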